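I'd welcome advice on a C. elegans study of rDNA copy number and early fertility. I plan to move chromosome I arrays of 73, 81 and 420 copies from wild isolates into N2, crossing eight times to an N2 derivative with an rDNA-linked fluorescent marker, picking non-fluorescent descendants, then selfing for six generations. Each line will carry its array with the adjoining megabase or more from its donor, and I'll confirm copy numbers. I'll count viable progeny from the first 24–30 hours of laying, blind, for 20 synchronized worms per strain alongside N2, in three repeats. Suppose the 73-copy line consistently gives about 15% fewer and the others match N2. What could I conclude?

Backcrossing works most cleanly for a mutation induced in the reference background, where the DNA retained around it is almost identical to the recipient's. Wild isolates lack that property. Eight crosses remove most unlinked variation, but each array here keeps at least a megabase of donor chromosome I, containing roughly a couple of hundred genes and potentially hundreds to thousands of variants. Selfing fixes that segment along with the array.

Early progeny counts respond to developmental timing, sperm production, ovulation and embryo survival, so one linked variant could plausibly cost 15%. The other lines do not control for this, because they carry their own donors' flanks. The normal 81-copy line also means that a dosage explanation needs a steep threshold within eight copies, a gap close to typical measurement error. Such a threshold is possible, but no better supported than a flanking variant.

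The supported conclusion is that the introgressed region from the 73-copy donor, most likely the array or something linked to it, reduces early progeny output. Low copy number cannot be named as the cause. Separating the two requires recombinants that retain the donor flank with an N2 array and vice versa, or independently shortened arrays in pure N2. A deficit that follows short arrays regardless of flank would implicate copy number.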